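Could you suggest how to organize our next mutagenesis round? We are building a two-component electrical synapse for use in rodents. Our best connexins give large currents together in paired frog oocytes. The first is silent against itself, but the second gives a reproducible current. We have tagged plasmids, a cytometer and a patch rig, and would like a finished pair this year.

Test the second protein in mammalian cells before changing it. Self-coupling in oocytes can be undetectable in a mammalian host, so you may already have your pair. Nobody knows how often this happens, and the evidence is slim.

1. Co-plate HEK293FT populations carrying green or far-red fusions. Pair each protein with itself, its partner, Cx36 and Cx43, about six times each, and confirm surface localization.
2. Exclude doublets, calculate 100 × dual-labelled cells / transfected cells, and compare with known incompatible pairs.
3. Patch about ten Cx43/Cx45 double-knockout pairs per condition, holding at −45 mV and stepping one cell from −160 to +70 mV. Compare current at the largest voltage difference with untransfected knockouts by multiplicity-corrected rank-sum tests.
4. Mutate only if unwanted coupling persists. Proceed if the partners conduct and both self-pairings sit at background, with error bounds excluding a meaningful leak.

In your rodents, compare each protein alone on both sides with untreated and intended-pair groups. Record directly between neighbours if weak coupling would confound you.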